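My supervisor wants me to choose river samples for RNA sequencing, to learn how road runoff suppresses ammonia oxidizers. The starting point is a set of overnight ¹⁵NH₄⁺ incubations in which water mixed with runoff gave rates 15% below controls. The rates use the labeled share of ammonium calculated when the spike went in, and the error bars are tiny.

I could end up seeking a mechanism for suppression that never happened. Runoff might accelerate ammonium regeneration, diluting the tracer alike in every treated replicate. Small error bars would not reveal that.

Before choosing samples, I will rerun both conditions, measuring ammonium's ¹⁵N fraction, F, at four times from zero onward. I will multiply each new apparent rate by that bottle's initial F over its time-averaged F. If the deficit remains, sequencing has something to explain. If it vanishes, we should be asking about ammonium turnover.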